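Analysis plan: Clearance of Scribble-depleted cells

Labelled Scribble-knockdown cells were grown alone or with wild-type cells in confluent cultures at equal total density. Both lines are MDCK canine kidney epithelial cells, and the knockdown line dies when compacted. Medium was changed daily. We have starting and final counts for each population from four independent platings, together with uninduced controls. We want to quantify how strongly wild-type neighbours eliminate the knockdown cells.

The confluent cultures will be analysed as collected. Dense seeding is a concern when defective mouse embryonic stem cells compete during differentiation. There, elimination needs extracellular L-proline to turn down a protective stress response, and crowding can spare losers, probably through nutrient depletion. Results on that effect vary by laboratory, so anyone using that system should check it with a density series.

Our losers are kidney epithelial cells killed by compaction. This is mechanical competition, which crowding promotes, so confluence is appropriate and sparse replating is unnecessary.

1. We will divide final by starting knockdown counts to obtain fold expansion in every culture.
2. Within each plating, we will calculate elimination as 1 − (expansion with wild-type cells / expansion alone). This accounts for any intrinsic growth defect.
3. We will apply the same calculation to uninduced controls, which should score near zero if the label and background are neutral.
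4. We will report all four estimates, their mean and a confidence interval, treating each plating as one replicate.

Elimination clearly above the control level will be read as competition.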